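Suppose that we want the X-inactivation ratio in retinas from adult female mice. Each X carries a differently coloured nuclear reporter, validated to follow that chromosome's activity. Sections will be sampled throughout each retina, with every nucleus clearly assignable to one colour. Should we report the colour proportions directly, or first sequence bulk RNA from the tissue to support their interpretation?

A ratio between two X chromosomes is about to be called a cell fraction. Whenever such a figure also responds to another trait, specimens rich in that trait can be falsely singled out. In bulk RNA-seq, some samples have unequal allele counts even on autosomes, possibly from mixed sources, so their X ratios exaggerate skew.

That error requires cell numbers to be inferred from pooled molecules. Here each nucleus is identified separately and counted once, however much RNA it makes. No allelic read ratio enters the calculation, and sequencing would test an inference that nobody is making.

Take the first course. Divide the nuclei of one colour by all nuclei scored, and report that as the fraction of sampled cells using the corresponding X.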